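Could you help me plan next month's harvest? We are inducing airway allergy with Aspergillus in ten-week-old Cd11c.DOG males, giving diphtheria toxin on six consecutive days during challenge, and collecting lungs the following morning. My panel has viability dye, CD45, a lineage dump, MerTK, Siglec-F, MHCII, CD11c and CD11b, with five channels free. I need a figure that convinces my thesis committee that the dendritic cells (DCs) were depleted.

Build the figure around XCR1+ cDC1s and Mgl2+ cDC2s, with CD64+ inflammatory DCs shown separately. The inflammatory population can rise so far above controls that your present MHCII+CD11c+ and CD11b+ gates would show no reduction after effective depletion.

1. Fill the free channels with XCR1, Mgl2, CD64, CD26 and Siglec-H, and add counting beads.
2. Give wild-type controls identical challenges and toxin, and use their lungs to position gates.
3. Identify macrophages with MerTK, CD64 and Siglec-F together. Excluding on CD64 alone would lose inflammatory DCs.
4. After gating cDC1s, separate CD11b+ DCs into CD26-low CD64+ cells and CD26-high cDC2s. Resolve Mgl2 within the latter.
5. Plot numbers and proportions beside the totals, quoting depletion as 1 − (mean treated count / mean control count).
6. Verify that plasmacytoid DCs and alveolar macrophages fall along with cDC1s. Interstitial macrophages may persist.

The offset is documented for just one model and harvest time, so show whether your gains actually match your losses. If they do, describe the mice as having altered DC composition and report the macrophage loss too.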